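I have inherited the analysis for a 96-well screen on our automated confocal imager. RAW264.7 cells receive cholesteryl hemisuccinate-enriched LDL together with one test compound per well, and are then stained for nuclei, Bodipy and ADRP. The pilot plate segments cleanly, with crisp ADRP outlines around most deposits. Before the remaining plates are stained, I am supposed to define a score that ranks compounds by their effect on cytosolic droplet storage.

Most people would start by summing the Bodipy objects that have ADRP outlines. With this cargo, though, ADRP can ring lipid held in endolysosomes, sometimes more completely than it rings real droplets. A compound that freed trapped lipid into droplets might barely change that score.

I therefore need LAMP-2 in the fourth channel, measured on every outlined object. I will add acetylated LDL wells for true droplets and native LDL wells for baseline, keep serum present, and track viability.

My script will take intensity profiles in single slices, using a ring threshold that leaves the acetylated LDL droplets negative. Any Bodipy core flanked by LAMP-2 peaks is endolysosomal, whatever ADRP does. My score will be the volume of ADRP-positive objects lacking LAMP-2 rings, divided by total Bodipy volume per cell. Double-positive and unresolved objects get their own columns.

Support for this concern is limited, and labs disagree, so I will check it on one plate first. I will also run a 96-hour particle-free chase, which should deplete droplets and leave trapped lipid.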